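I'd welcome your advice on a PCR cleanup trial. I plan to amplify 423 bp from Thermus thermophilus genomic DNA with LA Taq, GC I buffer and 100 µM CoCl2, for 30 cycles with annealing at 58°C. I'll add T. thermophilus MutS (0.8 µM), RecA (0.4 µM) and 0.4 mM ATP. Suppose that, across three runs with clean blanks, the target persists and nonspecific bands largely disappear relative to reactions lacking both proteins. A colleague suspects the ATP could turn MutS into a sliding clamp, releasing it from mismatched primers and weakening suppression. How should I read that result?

I'll start with the colleague's mechanism, which is real: mismatch-bound MutS takes up ATP and becomes a clamp that can slide away. At 0.4 mM there is enough ATP to drive that switch. To defeat the cleanup, though, it would have to leave mismatched primers free long enough for the polymerase to extend most of them. With 0.8 µM MutS, probably far more than the number of mispaired primer-template complexes, a departing protein can be replaced. ATP also supports RecA in promoting correct pairing, so its net effect needn't be unfavourable. Most decisively, the nonspecific bands largely vanished with ATP present. Sliding may cost some suppression, but evidently too little to spoil it, and weakened suppression cannot explain a cleaner lane.

I also wonder whether the proteins simply inhibit PCR, since coating DNA could remove faint products before a strong one. That would become a serious explanation if the 423 bp band faded substantially too. Its persistence while the others disappear in three runs favours selectivity, although a band at plateau can hide modest inhibition. Comparing target yields at an earlier cycle would settle that, and for a practical cleanup it matters little as long as the yield is adequate.

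I would read the result as it stands: the MutS, RecA and ATP mixture suppresses nonspecific amplification while preserving the target under these conditions. The comparison doesn't tell me how much each protein contributes or whether 0.4 mM ATP is optimal. I'd keep the recipe. If you want to test your colleague's idea, compare MutS alone with and without ATP, alongside matching protein-free reactions, because removing ATP from the full mixture would also impair RecA and confuse the answer.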